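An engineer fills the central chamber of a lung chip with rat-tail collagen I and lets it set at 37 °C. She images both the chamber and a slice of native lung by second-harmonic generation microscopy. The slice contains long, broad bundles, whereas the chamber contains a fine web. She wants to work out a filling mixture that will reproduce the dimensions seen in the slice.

The imaged dimensions arise during assembly, when heavy crowding bundles collagen more effectively than chilling to 4 °C. Crowder coils of radius R nm each occupy 4πR³/3. Multiplying by their number density gives occupancy = 2.52cR³/M, with c in mg/mL and M in g/mol. Full occupancy therefore requires c = M/(2.52R³), about 200 mg/mL for 8 kDa polyethylene glycol, assuming R = 2.5. Gel in that mixture at 37 °C. Larger chains at equal occupancy yield smaller fibers, perhaps through viscosity, and uncrowded collagen remains finest. Support is limited, so reimage the chamber to confirm.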